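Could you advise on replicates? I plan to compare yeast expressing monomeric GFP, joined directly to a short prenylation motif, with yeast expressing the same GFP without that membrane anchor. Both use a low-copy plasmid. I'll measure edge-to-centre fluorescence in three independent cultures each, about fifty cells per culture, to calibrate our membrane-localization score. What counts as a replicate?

Deleting an anchor gives me pause, because one removal can cost a protein two properties and exaggerate the anchor's importance. That requires the remainder to depend on the deleted part. The ER tether Ist2 can mislocalize and apparently aggregate without its plasma-membrane-binding end, probably because its long disordered tail needs both ends attached. Labs disagree, so people using that truncation should image it, and might try an untested graft of its Osh6-binding region onto another ER protein.

Your deletion leaves only GFP, which folds independently, is soluble and has no long tail to set loose. Use it as planned. Average the cells within each culture, treat the cultures as your three replicates, and image both strains with identical settings.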